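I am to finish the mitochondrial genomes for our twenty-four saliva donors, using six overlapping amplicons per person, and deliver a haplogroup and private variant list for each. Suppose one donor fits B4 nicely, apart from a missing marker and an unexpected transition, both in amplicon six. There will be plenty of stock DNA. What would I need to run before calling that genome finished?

My instinct is to repeat amplicon six, since the outlier is usually wrong. But getting the same answer would tell me nothing about the other five. Six could be this donor's only amplicon, with the B4 pattern coming from different DNA. I therefore need two fresh products from the stock, plus a blank: all of six, and a region elsewhere containing B4 markers. If the new reads contradict the five B4 amplicons, I will resequence the whole genome before writing down a haplogroup or any private variants.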